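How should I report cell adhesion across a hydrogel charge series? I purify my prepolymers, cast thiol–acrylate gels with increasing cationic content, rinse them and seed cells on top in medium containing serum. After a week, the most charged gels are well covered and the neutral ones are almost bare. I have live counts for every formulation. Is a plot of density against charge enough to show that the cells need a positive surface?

That plot describes only the gels as you prepared them. Even with purified prepolymers, a rinsed gel can suppress colonization, probably through unbound polymer or solvent. Strong charge seems to compensate, so even a tenfold advantage can vanish once the finished gels are cleaned.

Make every formulation again, including the neutral one. Dialyze some cured discs against a large excess of water for several days, changing it daily, and disinfect them for an hour in 70% ethanol. Prepare rinse-only and ethanol-only discs for the same seeding day. Wash everything three times in sterile PBS, equilibrate in medium for an hour at 37°C, and seed beside plastic controls.

Count live cells on days 3 and 7. Divide cationic density by neutral density within each treatment, and test the charge-by-purification interaction by two-way ANOVA on biological replicates. If neutral gels catch up and the ratio approaches one, your cells do not need a cationic network.

The evidence for this is narrow and no residue has been identified, so let your own comparison decide.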